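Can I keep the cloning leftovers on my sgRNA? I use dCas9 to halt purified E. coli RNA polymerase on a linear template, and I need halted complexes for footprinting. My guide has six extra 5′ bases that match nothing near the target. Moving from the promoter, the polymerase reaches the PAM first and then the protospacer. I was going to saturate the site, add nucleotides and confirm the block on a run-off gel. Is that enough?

Yes, keep the guide and go ahead. Unpaired 5′ bases are a concern when polymerase arrives from the PAM-distal side. There it rezips the DNA bubble and pushes the guide off from its 5′ end, and a loose tail probably helps the peeling start. Your polymerase reaches the PAM first, so it does not attack that end of the hybrid. Read-through in this orientation should stay near zero with or without the extra bases. Saturate the site, run your gel beside a lane without dCas9, and proceed to footprinting.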